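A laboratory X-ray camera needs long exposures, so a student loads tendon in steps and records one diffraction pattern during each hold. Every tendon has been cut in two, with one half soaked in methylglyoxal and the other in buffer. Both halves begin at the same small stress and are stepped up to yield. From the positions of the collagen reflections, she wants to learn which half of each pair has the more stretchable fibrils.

Reflection n at scattering vector q gives the period D = 2πn/q. Extension is D_yield − D₀, so subtracting control from treated gives Δextension = ΔD_yield − ΔD₀. A shorter start therefore counts exactly like a longer finish, and dividing by D₀ to obtain strain preserves that ambiguity. Methylglyoxal can shorten D₀ by 1–2 nm, rivalling native extension to yield.

She should therefore compare D₀ within pairs first. If it differs appreciably, she should compare absolute D at yield and the maximum slope of smoothed fibril stress against D, in MPa/nm, keeping percentage strain secondary.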